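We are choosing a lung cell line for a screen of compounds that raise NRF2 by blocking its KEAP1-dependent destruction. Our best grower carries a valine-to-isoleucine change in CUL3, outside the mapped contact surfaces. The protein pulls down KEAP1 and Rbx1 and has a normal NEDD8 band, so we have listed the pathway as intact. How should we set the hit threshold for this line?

Any threshold could discard good compounds if this line has already stopped degrading NRF2. A mild cullin substitution can preserve assembly yet weaken substrate capture by the adaptor. Evidence for this is narrow, so test your cells first.

Briefly inhibit the proteasome to equalize NRF2 inputs, then compare NRF2 recovered per KEAP1 with matched variant and wild-type CUL3. Without inhibitor, deplete CUL3 and KEAP1 separately in this line and several wild-type lines. If knockdown works throughout but NRF2 rises only in the others, screen and set your threshold in one of those.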